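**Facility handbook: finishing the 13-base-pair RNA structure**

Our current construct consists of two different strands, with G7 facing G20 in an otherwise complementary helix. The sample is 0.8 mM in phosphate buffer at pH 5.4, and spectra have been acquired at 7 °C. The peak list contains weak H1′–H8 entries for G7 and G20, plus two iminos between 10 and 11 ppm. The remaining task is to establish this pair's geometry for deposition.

1. **Withhold anti restraints from G7 and G20.** Syn normally gives a much stronger H1′–H8 NOE, but guanines that alternate between syn–anti and anti–syn can lose that peak to broadening. A wrong torsion here compromises every later calculation.

2. **Adopt an exchanging Hoogsteen pair provisionally.** Bond the anti imino to syn O6 and the anti amino to syn N7. Leave the syn imino unbonded. Our cold, acidic buffer can preserve its signal, and both kinds of imino resonate upfield.

3. **Inspect line shapes and neighboring signals.** Wide aromatic or NOESY peaks and surplus flanking iminos suggest exchange. Exclude broadened intensities from calibration. With symmetric flanks, label the mismatch iminos by state, since both residues feed each peak. Unequal flanks can bias the populations.

4. **Prepare a duplex with N1-methylguanosine at position 7 only.** The methyl blocks the donation required of the anti partner but is accommodated in syn, so it selects one orientation.

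5. **Acquire an aromatic carbon–proton HSQC and a NOESY.** Assign syn if residue 7 has a C8 about 4 ppm downfield of helical anti values and an H1′–H8 intensity close to cytosine H5–H6. Do not reject syn because C1′ stays put, as that can happen in RNA.

6. **Compare iminos with the parent under identical conditions.** Expect the syn imino to drop out while the anti imino and the stem signals hold their positions. If many move, do not transfer the analogue's geometry to the parent, because the modification may have forced it.

7. **Refine the two orientations in separate runs.** One structure cannot satisfy both. Permit trans α and γ and a C3′-endo sugar at the syn residue, consistent with crystal structures. Omit the short C1′–C1′ restraint used for purine–pyrimidine Hoogsteen pairs, because two purines need more room.

8. **Report the conditions and controls.** Trapping has limited precedent, from short duplexes near this pH. Do not carry the conclusion over to loops, A–G pairs or A–A pairs.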